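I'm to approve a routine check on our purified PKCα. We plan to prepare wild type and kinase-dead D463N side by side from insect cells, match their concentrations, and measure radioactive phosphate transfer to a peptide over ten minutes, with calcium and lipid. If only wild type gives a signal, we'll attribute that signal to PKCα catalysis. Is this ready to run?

A single altered protein is standing in for the loss of a single function. That can mislead, because one alteration may break several things, and the intended one gets all the blame. D463N binds ATP over 1,000-fold more weakly than wild type, and in cells it can behave unlike the equally inactive D463H. Labs disagree about this, so in a rescue experiment I'd check by comparing both.

For that error to arise, though, some second function must be able to produce the readout. Here I'm counting phosphate put onto a peptide in a tube, which is catalysis itself. There is no turnover or transcription in between. The mutant's job is to show the background from anything that copurifies, and weak ATP binding doesn't make it a worse blank. I'll approve the plan with D463N as its only mutant.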